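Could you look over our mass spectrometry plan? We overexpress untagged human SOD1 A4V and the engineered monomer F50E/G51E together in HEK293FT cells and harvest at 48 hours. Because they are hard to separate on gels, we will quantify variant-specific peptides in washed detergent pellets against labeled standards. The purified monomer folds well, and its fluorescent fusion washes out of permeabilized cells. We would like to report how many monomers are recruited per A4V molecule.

Add a monomer-only transfection before booking the instrument. Untagged F50E/G51E becomes about as insoluble as A4V on its own in these cells by 48 hours, so your ratio would count protein that needed no recruiting. Good folding after purification and washout of a fusion do not predict how it fractionates.

1. Express the untagged monomer, wild type and A4V separately, at your intended expression level and with your usual extraction.
2. Quantify peptides in both fractions, correct for the share of each analyzed, and divide pellet by supernatant.
3. Keep the pellet readout only if the monomer's ratio is close to wild type. Expect it to be much higher. Reducing expression is worth trying, but is an unproven remedy.
4. If it stays high, compare ratios with and without A4V at 24 and 48 hours. Report changes as effects on solubility, without subtracting a fixed blank, since co-expression can shift both proteins.
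5. Test association separately by treating cells expressing fluorescent fusions with 0.1% saponin for 30 minutes before fixation. Look for monomer retained in A4V inclusions, run each fusion alone, and swap tags. A tag-dependent result is inconclusive.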